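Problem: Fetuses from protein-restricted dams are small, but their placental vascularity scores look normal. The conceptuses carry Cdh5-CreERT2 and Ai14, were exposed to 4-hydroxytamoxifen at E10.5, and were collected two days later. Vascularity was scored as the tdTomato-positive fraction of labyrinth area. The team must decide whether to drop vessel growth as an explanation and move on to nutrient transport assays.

Remeasure before deciding. The score includes labeled sinusoidal giant cells and syncytiotrophoblast layer I around maternal blood, plus fetal endothelium and most hematopoietic progenitors. Trophoblast signal could therefore conceal capillary loss.

Stain for CD34 or Endomucin, divide marker-defined fetal vessel area by labyrinth area, and compare diets again. On adjacent sections, check by confocal microscopy that tdTomato overlaps MCT1-positive layer I but spares MCT4-positive layer II. Do this in both groups, since the pattern is thinly documented and the overestimate's size is unknown. Base the decision on the marker-defined vessels.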